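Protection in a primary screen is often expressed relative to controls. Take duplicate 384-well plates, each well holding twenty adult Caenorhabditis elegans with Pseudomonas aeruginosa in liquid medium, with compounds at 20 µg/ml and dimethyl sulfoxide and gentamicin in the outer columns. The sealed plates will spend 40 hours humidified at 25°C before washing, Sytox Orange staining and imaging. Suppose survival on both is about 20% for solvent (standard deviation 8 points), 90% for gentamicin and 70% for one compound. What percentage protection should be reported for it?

The calculation treats the outer-column controls as representative of the compound wells, so position deserves a look. Edge wells can lose more water or run at a different temperature, changing bacterial growth and killing, and duplicate plates would share that bias. However, your plates are sealed, humidified and held near room temperature, which should keep those differences small. If the true interior solvent survival were 10% or 30%, protection would be 75% or 67%. To explain away the hit, untreated interior wells would need about 70% survival, a 50-point edge effect that is implausible under these conditions.

The washing and stain could also do more than intended. Sytox Orange labels dead bacteria as well as dead worms, washing can remove some animals, and a coloured compound could dim the fluorescence. But washing removes most bacteria and free compound before staining, and imaging distinguishes whole worms from background. Going from 20% to 70% would require about ten of the sixteen expected corpses per well to be scored as alive, or nearly all of them to be selectively lost. Nothing given suggests that, and the images and worm counts provide an easy check.

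Dimethyl sulfoxide can itself affect worms and bacteria, but at the usual matched concentration its contribution is already in your baseline. Likewise, any handling deaths or mild gentamicin toxicity are included in the 90% reference, and can amount to no more than ten points.

I would report about 71% protection, calculated as 100 × (70 − 20)/(90 − 20), with solvent defined as 0% and gentamicin as 100%. Give the raw 70% survival alongside it. The compound sits about six solvent standard deviations above baseline on both plates, making it a convincing primary hit for dose-response testing.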